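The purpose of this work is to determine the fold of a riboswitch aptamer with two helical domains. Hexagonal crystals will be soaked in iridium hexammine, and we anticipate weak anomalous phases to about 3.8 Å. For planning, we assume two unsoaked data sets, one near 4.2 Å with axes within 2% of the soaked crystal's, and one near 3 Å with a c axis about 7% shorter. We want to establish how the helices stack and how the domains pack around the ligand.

The usual approach is to average the experimental map with the best-diffracting crystal, but good statistics do not ensure a usable result. For a two-domain protein in cubic crystals, a sharp partner with an edge about 6% shorter reportedly produces uninterpretable maps, while a lower-resolution partner within 1–2% brings out a domain. Whether hexagonal RNA crystals behave alike is an open question, which our controls will address for this aptamer.

We will perform cross-crystal averaging with the 4.2 Å set first, after verifying that it is non-isomorphous and has high multiplicity and strong outer-shell I/σ. The same mask and protocol will then be applied with the 3 Å set and with no partner, and we will compare backbone connectivity. Should neither partner improve on the control, we will review indexing, hand, mask and iridium phases before considering domain movement. Otherwise the better map goes forward.

If that map comes from the close cell, each domain's averaged density will serve as a separate molecular replacement model in the 3 Å crystal. We will build the fold there once the combined phases make both domains traceable.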